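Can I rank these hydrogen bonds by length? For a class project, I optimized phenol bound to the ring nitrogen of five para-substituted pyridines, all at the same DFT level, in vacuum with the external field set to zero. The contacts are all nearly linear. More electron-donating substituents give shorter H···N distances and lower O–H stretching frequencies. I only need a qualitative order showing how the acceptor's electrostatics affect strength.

Yes, you can. Length becomes a poor guide when a strong applied field acts on a dimer, because binding can grow while the contact barely moves. That situation calls for binding energies against monomers in the same field.

Your external field is zero, and you are comparing one donor with closely related acceptors in similar geometries. The familiar link between shorter and stronger is appropriate here. Rank the shortest H···N contact as strongest, cite the falling O–H frequency as support, and treat nearly equal distances as ties.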